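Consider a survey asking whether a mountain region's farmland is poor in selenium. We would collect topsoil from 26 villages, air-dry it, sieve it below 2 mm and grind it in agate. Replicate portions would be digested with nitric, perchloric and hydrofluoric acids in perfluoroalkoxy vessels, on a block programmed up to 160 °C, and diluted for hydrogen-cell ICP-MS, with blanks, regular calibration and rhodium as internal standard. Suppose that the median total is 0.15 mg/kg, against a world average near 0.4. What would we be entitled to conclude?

Let's ask what it would take for soil at 0.4 mg/kg to read 0.15. We would have to miss over 60% of its selenium.

Could it escape during digestion? Selenium can volatilise if a digest chars, becomes reducing or is baked dry. Here nitric and perchloric acids keep it in involatile oxidised forms, and 160 °C is below perchloric acid's boiling point. Hydrofluoric acid opens the silicates while the oxidants destroy organic matter, so little should remain trapped. We might expect losses of roughly 10%, nowhere near 60%.

Could the instrument read low? At an assumed 500-fold dilution we have about 0.3 µg/L, which is measurable with hydrogen suppressing the argon dimer. Leftover interferences generally add signal, and rhodium's imperfect matching is unlikely to hide a nearly threefold difference. A certified soil carried through the digestion would document recovery.

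So we can conclude that the sampled farmland is low in total selenium, with a median around 40% of the world average, and extend that to the region if the villages are representative. Whether crops or people are deficient is a further question, because uptake depends on pH and selenium's chemical form, and intake depends on diet.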